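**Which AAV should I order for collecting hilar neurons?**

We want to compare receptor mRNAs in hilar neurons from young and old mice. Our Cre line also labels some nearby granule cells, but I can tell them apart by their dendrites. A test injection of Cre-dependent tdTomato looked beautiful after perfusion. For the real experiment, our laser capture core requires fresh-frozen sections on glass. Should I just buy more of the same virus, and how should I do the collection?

Buy Cre-dependent ChR2-YFP or eNpHR3.0-YFP instead. You won't be doing optogenetics, but the opsin crosses the membrane several times and anchors the YFP, so you can still see cell bodies and dendrites after drying and solvents. Read the plasmid map, since a 2A or IRES separating opsin from fluorophore defeats the purpose.

Your test looked good because fixative held the tdTomato in place. Without it, soluble proteins seem to leak from freeze-damaged cells, and the signal can be gone before the slide is dry. Farnesylated GFP won't rescue you, and a nuclear tag would hide the branches you rely on.

Start with a spare mouse and take it through everything below, unfixed, on the core's instrument. The evidence for these fusions is only qualitative, and separating closely related subtypes is untested, so make sure you can recognize your cells. Dilute the virus until individual arbors stand apart, aiming for around 10% of cells labeled.

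Give your 10–12 µm sections five minutes of air-drying. When you are ready to capture, use 75%, 95% and 100% ethanol for 30 seconds apiece and xylene for a minute. Find the dendrites at about 40× and take each soma promptly, as the YFP bleaches. Get every batch into lysis buffer within about an hour, then load one column per sample with lysate from 100–300 cells. At roughly 2–3 pg of RNA each, you'll need low-input amplification ahead of qPCR.

Collect some dark neighbors too. Reporter mRNA can be about ten times higher in your targets, though overlapping somata prevent perfect purity. Run cell-type markers, and use a separate pool of thousands of cells for RNA integrity. Also consider whether expressing a channel or pump could alter your receptor transcripts.

If you later need just cell bodies, try your tdTomato first. Embed the tissue fresh without snap-freezing it beforehand, barely warm sections onto chilled slides, keep them frozen, and hurry them through 70%, 95% and 100% ethanol and xylene. Retention varies between labs, so look for distinct somata. Dendrite visibility with that handling is untested.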